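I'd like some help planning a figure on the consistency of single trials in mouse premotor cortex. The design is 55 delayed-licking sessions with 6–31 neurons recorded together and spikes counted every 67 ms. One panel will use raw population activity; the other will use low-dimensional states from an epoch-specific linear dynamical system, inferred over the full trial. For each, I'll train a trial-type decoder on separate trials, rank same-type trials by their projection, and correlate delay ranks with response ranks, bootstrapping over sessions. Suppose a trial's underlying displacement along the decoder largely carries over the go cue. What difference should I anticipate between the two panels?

Full-trial inference lets the same spikes inform both delay and response states, so smoothing can itself correlate their ranks. That could mislead you if the displacement reset at the go cue, but with real carryover it affects the size of the gap without reversing it.

Expect clearly higher rank correlations in the latent panel. With 6–31 neurons and 67-ms bins, counting noise scrambles raw ranks, leaving weak positive correlations, while pooling across neurons and time recovers the persistent displacement. Plot paired session values with your bootstrap interval on the difference. If you also want to quantify persistence itself, infer each epoch's states from its own spikes, which removes the shared contribution.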